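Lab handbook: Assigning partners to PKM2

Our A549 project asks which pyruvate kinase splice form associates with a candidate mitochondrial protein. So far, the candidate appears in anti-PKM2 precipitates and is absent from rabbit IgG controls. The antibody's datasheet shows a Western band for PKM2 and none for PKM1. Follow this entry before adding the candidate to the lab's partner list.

1. Obtain a selective PKM1 detection antibody, and compare the capture antibody's target region between isoforms. Even their alternative exons are similar, so anti-PKM2 may capture native PKM1 despite clean Western and IgG controls.
2. Precipitate from parental and PKM2-knockout lysates under identical conditions. This is the decisive step, because in parental cells PKM1 could simply accompany PKM2 in mixed oligomers. Knockdown leaves some bait behind.
3. Blot every input, IgG and IP for the candidate, PKM2 and PKM1. Use duplicate membranes, since the isoforms migrate together. Never skip PKM1 because the input looks empty, as beads concentrate it.
4. Compare PKM1 in the two inputs. Losing PKM2 can raise it, making cross-capture look worse than it normally is.
5. Record "PKM2-dependent" if the candidate and PKM1 vanish from the knockout IP but stay in its input. Record "isoform unresolved" if both exceed IgG, since either form might then carry the candidate.
6. Resolve open cases with another antibody. Evidence on how widespread cross-capture is remains thin, so give each antibody its own knockout IP.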